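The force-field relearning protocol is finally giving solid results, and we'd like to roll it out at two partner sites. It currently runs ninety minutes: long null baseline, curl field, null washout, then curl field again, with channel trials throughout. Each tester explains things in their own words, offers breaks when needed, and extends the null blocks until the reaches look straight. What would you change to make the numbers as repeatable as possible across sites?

I would first fix the length of the null blocks. Extending them until reaches look straight gives people different amounts of practice and washout, which directly affects relearning. Choose counts that sufficed for about 90% of your existing participants, and record residual channel force as a covariate.

Then standardize the rest:

- Use identical on-screen instructions and scripted replies to questions, because hints about the field can change how people compensate.
- Schedule timed breaks, such as one minute every 80 to 100 trials, away from field transitions and early learning, because adaptation decays during pauses. Log any extra stops.
- Ship one locked program with the same field strength, speed window, trial spacing and channel sequence. Keep your current settings, since they work.
- Check each robot's field and channel stiffness with the same force gauge, measure display lag, and match seating, arm support and hand occlusion.
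- Use one analysis script with preset exclusions and one primary outcome, such as the difference in early channel compensation between exposures.

Try the fixed version locally, then have each site run three to five pilots while you watch by video. Balance any groups within sites and include site in the analysis. If ninety minutes proves too long, trim the baseline first and protect the washout, since leftover adaptation can masquerade as savings.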